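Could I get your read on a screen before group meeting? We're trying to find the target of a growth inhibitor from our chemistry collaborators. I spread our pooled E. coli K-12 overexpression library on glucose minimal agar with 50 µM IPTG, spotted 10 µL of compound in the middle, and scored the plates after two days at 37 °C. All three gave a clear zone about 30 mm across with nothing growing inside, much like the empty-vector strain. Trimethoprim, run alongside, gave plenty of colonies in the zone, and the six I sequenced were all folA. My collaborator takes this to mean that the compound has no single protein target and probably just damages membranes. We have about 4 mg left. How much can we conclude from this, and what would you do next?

You can conclude only that no clone in the library gave strong protection within two days under these conditions. Trimethoprim shows that the screen works, but folA is an unusually favourable case. Overexpression often fails when the target is part of a complex, is toxic in excess, or is poisoned by the drug, as gyrase is by quinolones. A modest shift could also be hidden at the zone edge, or the clone could be missing. Membrane damage remains possible but untested.

If you still have the plates, keep them at 37 °C until day seven, protected from drying, and look for more colonies in the library zones than in the empty-vector ones. Two days is enough for most drugs, but with some, notably sulfonamides, resistant cells stay partly inhibited and can take about a week to show.

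Meanwhile, I'd measure the MIC in 100 µL cultures of the same medium, then test your collaborator's idea directly. Follow propidium iodide uptake for an hour at 1 and 4 times MIC, with polymyxin B, trimethoprim and solvent controls. Rapid uptake near the MIC would support membrane damage. Check the MIC with casamino acids, nucleosides or vitamins added too, since rescue would point to a biosynthetic pathway.

Spend most of the compound on selecting resistant mutants. Plate about a billion cells on each of a few small plates at 2 and 4 times MIC, then sequence several independent mutants and the parent. A 5 mL plate at 50 µg/mL takes 0.25 mg. A tolC strain may need much less and avoids many efflux mutants.

If nothing grows within a week, try serial passage, or grow the library at partially inhibitory doses and sequence the inserts to catch weak protection.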